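When an inhibitor alters two processes that feed one measurement, subtraction assigns both changes to the target on its label.

Ferrostatin-1 is used to ask whether ferroptosis, an oxidative cell death, causes prostaglandin release. It can lower release from healthy cells as well, possibly because ordinary synthesis needs lipid peroxides. Rescue must therefore be judged against the inhibitor alone.

GsMTx-4 is used to ask how much force-sensitive channels contribute to clotting. It also inhibits a clot-promoting ATP receptor, which can inflate the estimate unless that receptor is already blocked in both groups.

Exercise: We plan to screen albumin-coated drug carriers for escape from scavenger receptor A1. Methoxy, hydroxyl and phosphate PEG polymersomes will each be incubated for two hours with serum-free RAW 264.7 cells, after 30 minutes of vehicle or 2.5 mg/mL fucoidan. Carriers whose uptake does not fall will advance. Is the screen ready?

Solution: The selection rule equates one inhibitor's net effect with one pathway, so an additional action would distort it. Here that action is stimulation. Under these conditions, fucoidan increases uptake of all three polymersomes when they carry no protein. Whereas the two examples exaggerate a pathway, this can hide one, letting a recognised carrier advance.

Because the cause is unknown, there is no second target to disable as in clotting. Follow the ferrostatin design and measure the inhibitor's own effect. Add bare particles of every chemistry, with and without fucoidan, making twelve conditions on washed cells. For each replicate, calculate R as the background-subtracted median with fucoidan divided by that with vehicle. Test the coating-by-fucoidan interaction on log fluorescence, and hold back any carrier whose coated R lies clearly below its bare R, even if coated uptake never falls.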